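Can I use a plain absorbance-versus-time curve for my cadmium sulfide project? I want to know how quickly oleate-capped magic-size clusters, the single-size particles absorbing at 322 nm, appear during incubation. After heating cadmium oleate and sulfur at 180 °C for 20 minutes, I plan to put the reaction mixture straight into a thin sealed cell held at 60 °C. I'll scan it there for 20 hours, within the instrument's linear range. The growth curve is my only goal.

Yes, the ordinary treatment is right for this experiment.

The time to distrust a spectrum of these clusters is when it stands in for material that has been handled since. Purification with isopropanol and toluene sometimes converts some of them into ordinary quantum dots. A change of temperature can also swap the 322 nm structure for one absorbing at 311 nm, even in powder. Labs don't all see the same behavior, so people isolating powders for structural work should compare their own spectra before and after handling.

You, however, are scanning the reaction mixture in the very cell where it incubates. Nothing is precipitated, washed or dried, so it doesn't matter which part of purification is to blame for the dots. Unpurified mixtures stay free of detectable dots during this incubation. There is also no cooling or storage between the state you care about and the reading.

Keep the oleate, subtract your usual baseline, and plot absorbance at 322 nm against time. Report the growth rate at 60 °C from that curve.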